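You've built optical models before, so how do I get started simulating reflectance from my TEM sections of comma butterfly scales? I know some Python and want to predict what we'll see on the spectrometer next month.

Start by modelling the lower lamina as a single thin film in air, using the Python package tmm. It takes an afternoon and usually captures the shape of a scale's underside reflectance, though peak positions may need correcting.

1. Measure lamina thickness at five to ten places per scale, across several scales of each colour. Use sections cut squarely, since oblique cuts overestimate it, and keep cover and ground scales separate.
2. Install the package with pip install tmm. For thickness d and wavelength lam, both in nm, call tmm.coh_tmm('s', [1, n, 1], [np.inf, d, np.inf], 0, lam)['R'], looping from 350 to 800 nm. Start with n = 1.56 for chitin.
3. Check the code with a 200 nm film. You should get a peak of about 17% near 416 nm and a minimum at 624 nm.
4. Average the spectra over your measured thicknesses, then repeat with them all shifted by 10% either way. That gives a prediction band allowing for preparation and measurement error.
5. Add pigment, which matters for a comma's orange and brown scales. Give n a positive imaginary part that falls towards the red, trying 0.02 to 0.1 in the blue. Later, constrain it using transmittance of scales in immersion oil, remembering that much of the pigment may sit above the lamina.
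6. Match your optics by averaging s and p polarisations over the objective's cone of angles. Below a numerical aperture of about 0.3, normal incidence is close enough.
7. Make a second prediction with the visible peaks and troughs moved 40 to 80 nm towards the red, since real laminae can reflect as though thicker than their sections. This offset is unexplained and doesn't appear in every lab, so treat it as a starting estimate.

Next month, measure isolated scales underside up on a black background, against a calibrated mirror, and compare peak and trough positions before brightness. Fit your own offset, if any, across several thicknesses and test it on scales left out of the fit. Expect the upper side and intact wing to be duller and to climb towards the red, because pigment and ridges dominate there.

If you find stacked layers, add them to the tmm lists. Move to a full wave solver such as Meep only if you need ridge diffraction or scattering.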